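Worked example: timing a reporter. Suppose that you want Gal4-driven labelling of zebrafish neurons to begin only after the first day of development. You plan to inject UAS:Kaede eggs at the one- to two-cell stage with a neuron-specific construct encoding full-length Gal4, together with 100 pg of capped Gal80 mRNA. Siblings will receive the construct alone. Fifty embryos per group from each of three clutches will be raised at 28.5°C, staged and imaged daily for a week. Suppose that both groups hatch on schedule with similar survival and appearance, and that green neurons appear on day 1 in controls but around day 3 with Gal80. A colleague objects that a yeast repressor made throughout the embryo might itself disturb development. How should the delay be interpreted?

It helps to follow the signal from the injection onward. The Gal80 mRNA spreads among the dividing cells, with some left in the yolk, and is translated well before the neuronal promoter becomes active. Once neurons make Gal4, Gal80 binds its activation domain and prevents Kaede transcription. Your full-length Gal4 retains that binding site. The mRNA decays, and the remaining protein is diluted and degraded while Gal4 production continues. Freed Gal4 then drives Kaede, which must be translated, mature and accumulate before you see it.

Your colleague's alternative is that Gal80 acts elsewhere and holds back the neurons themselves. To explain your result, it would have to delay their development by about two days, in an animal that normally hatches at two to three days. Such a defect should be conspicuous in staging, movement or survival, yet your groups hatch together and look alike. Gal80 is also a specific binding partner of Gal4, which fish lack, and is not a general transcriptional repressor. Subtle effects are not excluded, but they are a poor explanation for this shift.

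The signal could also be lost at the last steps, through uneven inheritance of the DNA or conversion of green Kaede to red. Mosaicism affects both groups and mainly changes how many neurons are labelled. Conversion requires violet or ultraviolet light, so ordinary blue excitation should cause little. Neither would plausibly hide two days of expression in just one group.

I would interpret the delay as temporary inhibition of Gal4 by Gal80, relieved as Gal80 disappears, with no sign of gross developmental disturbance at 100 pg. The method meets your aim of labelling only after the first day. Day 3 marks when Kaede becomes detectable, so transcription probably resumes some hours earlier, and the labelled neurons may have been born well before that.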